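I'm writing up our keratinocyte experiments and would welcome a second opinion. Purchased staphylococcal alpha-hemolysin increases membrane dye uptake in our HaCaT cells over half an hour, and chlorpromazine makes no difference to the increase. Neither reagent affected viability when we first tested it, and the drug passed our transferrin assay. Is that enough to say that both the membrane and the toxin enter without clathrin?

The usual approach is to validate each reagent separately and trust the negative result, but that leaves the health of cells receiving both unknown. Together they may cause damage that hides inhibition. Chlorpromazine can behave this way with pneumolysin in glia, although the evidence is slim and may not extend to keratinocytes.

First, repeat the experiment over several descending toxin doses with vehicle, each reagent and the pair. Count the proportion of propidium iodide-positive cells in all four groups during that half hour. Interpret only doses with clear stimulation, less than roughly 5% positivity and no extra injury from chlorpromazine. If you find none, change drugs.

Next, scale each trace to its first frame. Divide toxin by vehicle and the pair by chlorpromazine alone, then compare areas within each experiment.

If inhibition emerges as damage falls, withdraw the independence claim. If several unrelated, demonstrably active perturbations fail across doses in intact cells, it becomes credible for bulk membrane. The toxin may travel differently, so track its entry separately.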